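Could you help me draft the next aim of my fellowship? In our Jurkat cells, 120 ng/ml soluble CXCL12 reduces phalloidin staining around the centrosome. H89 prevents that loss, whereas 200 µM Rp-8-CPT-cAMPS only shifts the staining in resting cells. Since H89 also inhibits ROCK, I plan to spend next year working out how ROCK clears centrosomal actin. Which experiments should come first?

Before committing to ROCK, repeat with 30 and 40 ng/ml CXCL12, leaving the antagonist unchanged. It competes with cAMP, and its effect at rest suggests that stimulation may simply overwhelm it. Despite Gi coupling, CXCL12 raises cAMP in CEM cells, partly through calcium. Check your Jurkats with a biosensor, since evidence beyond that line is thin.

Wherever vehicle controls still clearly lose actin, compare losses from each treatment's own baseline. If inhibition emerges, build the aim around PKA, provided its activation precedes actin loss and disrupting its anchoring with Ht31 also blocks the response.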